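A white pellet forms when acetonitrile is added to serum, and the analyst throws it away before measuring metabolites. Signals are weaker than if the serum is acidified first, probably because metabolites bound to protein leave with that pellet. Acidifying the finished extract brings nothing back.

Brain extracts offer a second example. A mouse strain with loose amyloid plaques can rank highest for soluble aggregates after moderate centrifugation and lowest after ultracentrifugation, probably because the harder spin removes plaque fragments. In both cases, a preparative step helps decide the result.

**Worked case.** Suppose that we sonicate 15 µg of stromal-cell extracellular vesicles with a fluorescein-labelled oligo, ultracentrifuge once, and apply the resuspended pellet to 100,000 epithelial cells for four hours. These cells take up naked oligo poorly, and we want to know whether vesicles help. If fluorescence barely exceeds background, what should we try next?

The sample is divided before measurement, and one part is abandoned. Such divisions follow physical behaviour, so wanted material can leave with the waste. Here the spin does the sorting, and vesicle-associated oligo is at risk, like the bound metabolites and plaque fragments. Dim cells could lead us to reject a carrier that scarcely reached them. Unlike the other two procedures, this one keeps the pellet, and we can drop the separation altogether.

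That is the next experiment, because re-pelleting so small a preparation can erase almost all its oligo signal. Poor vesicle recovery is the likely reason, though cargo may also escape. Load 15 µg with 1 nmol of oligo in 20 µL of Opti-MEM, and put everything on the cells in a final 250 µL with vesicle-depleted serum. Give control wells 4 µM oligo alone. After four hours, wash the cells and compare fluorescence. If the excess is small, raise the vesicle dose toward 50 µg.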